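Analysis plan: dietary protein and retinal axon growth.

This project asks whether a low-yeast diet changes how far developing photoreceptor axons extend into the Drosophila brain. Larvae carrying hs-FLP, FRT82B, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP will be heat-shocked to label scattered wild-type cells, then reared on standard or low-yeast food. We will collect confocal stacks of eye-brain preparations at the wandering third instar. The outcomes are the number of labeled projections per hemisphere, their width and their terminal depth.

Bolwig's nerve will be removed from every dataset before anything is measured. This larval optic nerve is expected to express GFP even with Tub-Gal80 present, so fluorescence alone does not establish clonal origin. Left in, it would add one long, thick projection to each hemisphere and distort mean width and depth most in whichever group has fewer labeled axons.

1. We will image full-genotype larvae that received no heat shock, on both diets. Each hemisphere should show a single bundle entering the lobe through the optic stalk, without labeled retinal growth cones. This check is needed because the expectation rests on limited qualitative evidence and has no established mechanism. GFP-negative animals cannot substitute, as they show only autofluorescence.

2. We will keep clones sparse and capture the whole disc, stalk and lobe.

3. The scorer will annotate the nerve first. It arrives from near the mouth hooks, crosses the eye-antennal disc, where it has no cell bodies, and terminates in the larval optic neuropil. It will contribute to none of the three outcomes. Its absence will prompt a review of dissection damage, stack depth and inheritance of the driver and reporter.

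4. A projection will qualify for measurement only when it connects to a GFP-positive soma in the disc.

5. Subtypes will be assigned with nuclear Senseless for R8 and, in animals carrying it, Ro-tau-lacZ for R2-R5. The nerve also expresses Ro-tau-lacZ, so double labeling will not excuse a fiber from tracing.

6. Both diets will be scored by the same rules. Standard food will set the baseline, since a few R2-R5 axons near the nerve normally reach the medulla.

7. Preparations without labeled disc cells must return zero projections. We will suspect missing Gal80 when the entire photoreceptor field fluoresces, but a labeled nerve will never be grounds for rejection.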